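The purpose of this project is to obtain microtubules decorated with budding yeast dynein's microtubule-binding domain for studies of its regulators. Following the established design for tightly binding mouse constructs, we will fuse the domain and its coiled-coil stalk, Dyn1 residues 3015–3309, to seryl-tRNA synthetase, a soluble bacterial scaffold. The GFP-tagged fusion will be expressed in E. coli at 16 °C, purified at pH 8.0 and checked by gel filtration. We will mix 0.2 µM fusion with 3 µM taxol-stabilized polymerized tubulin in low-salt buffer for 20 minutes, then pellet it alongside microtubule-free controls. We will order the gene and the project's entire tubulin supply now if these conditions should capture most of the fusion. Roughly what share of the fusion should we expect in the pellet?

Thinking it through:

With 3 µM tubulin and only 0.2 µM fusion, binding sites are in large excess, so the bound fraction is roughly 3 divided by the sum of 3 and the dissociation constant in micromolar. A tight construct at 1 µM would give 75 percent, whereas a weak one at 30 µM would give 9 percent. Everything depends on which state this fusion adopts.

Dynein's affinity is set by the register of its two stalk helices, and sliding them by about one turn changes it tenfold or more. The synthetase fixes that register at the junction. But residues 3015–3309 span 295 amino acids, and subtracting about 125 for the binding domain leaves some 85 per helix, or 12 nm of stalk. That count is too rough to identify the register, because one helical turn is only about four residues. Do these exact ends reproduce the tight mouse alignment? Nothing in the design settles that, and gel filtration would pass a folded protein in either state.

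The answer was found experimentally and could not be calculated from the set-up. The 3015–3309 fragment behaves as the weak register, with four extra residues on the outgoing helix. Its dissociation constant is roughly 8 µM, though the evidence for that number is thin. This gives 3 divided by 11 bound. Replacing the native stalk with the synthetase's own helices tends to bring the constant near 1 µM.

Expect about a quarter in the pellet. I am fairly confident of a minority, and less so of the figure. Order instead a gene joining Dyn1 3097–3220 directly between 23 residues of the synthetase's outgoing helix and 29 of its return helix, and titrate that protein against a small batch of microtubules before buying the full tubulin supply.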